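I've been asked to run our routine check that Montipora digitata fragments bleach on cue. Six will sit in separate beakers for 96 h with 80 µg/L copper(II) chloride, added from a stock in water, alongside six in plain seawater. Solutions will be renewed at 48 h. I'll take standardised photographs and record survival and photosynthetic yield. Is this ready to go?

I'm judging dosed corals and their controls by a few signs of damage, and such signs can miss stress that never takes that form. The carrier dimethylformamide gets through this way. It can set this species ejecting digestive filaments at permitted doses while the usual measurements stay normal, so its control looks falsely reassuring.

For that to catch me, I'd have to be clearing some additive on the strength of an absent response. But this stock is made in water, so there's no organic carrier to clear. Bleaching is also the very thing I'm asking about, and this dose, about 38 µg/L of copper, is the recommended positive control for it.

The plan can run as written. I'll compare each fragment's gain in greyscale brightness between groups, expecting the copper group to pale while survival and yield hold steady.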